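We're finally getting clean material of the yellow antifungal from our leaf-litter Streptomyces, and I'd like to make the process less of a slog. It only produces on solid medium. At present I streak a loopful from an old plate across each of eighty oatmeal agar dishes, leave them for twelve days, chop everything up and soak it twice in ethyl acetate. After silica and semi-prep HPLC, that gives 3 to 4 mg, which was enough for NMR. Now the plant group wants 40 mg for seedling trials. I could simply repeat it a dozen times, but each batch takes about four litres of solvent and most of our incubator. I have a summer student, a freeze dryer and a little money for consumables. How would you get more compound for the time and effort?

I'd first replace the loopful with a dense spore inoculum, since confluent lawns should give more compound, more consistently. Make one large stock in 20% glycerol from a good yellow producer, freeze aliquots, and spread about a million spores per plate.

Next, cut the solvent. Freeze-dry the chopped agar, crumble it, pack it into a column and percolate ethyl acetate through until the yellow stops coming. Recover the solvent on the rotavap for reuse. Check recovery against a wet extraction, as dry material may need 5 to 10% methanol. If the dryer can't take the volume, freeze and thaw the agar, squeeze out the liquid and capture the compound on HP-20 resin (about 30 g/L), extracting the pulp separately.

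Before scaling up, have the student spend one round comparing oatmeal with soya flour mannitol agar, thin with normal pours, and harvests at days 7, 10 and 14. Use triplicate plates and HPLC peak areas. Include autoclaved moist rice or oats, because if either works, a few jars could replace all eighty dishes. Otherwise, use covered trays of the best agar.

Finally, pool the crude extracts, kept frozen and dark, and purify them together. Ask what purity the plant group needs, since silica followed by Sephadex LH-20 might spare you most of the HPLC.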